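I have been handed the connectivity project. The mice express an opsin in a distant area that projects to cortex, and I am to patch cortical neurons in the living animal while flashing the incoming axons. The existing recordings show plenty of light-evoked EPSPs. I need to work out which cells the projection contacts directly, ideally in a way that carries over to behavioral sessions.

My slice habit says tetrodotoxin (TTX) plus 4-aminopyridine, but I can leave out that convulsant. In vivo, with about 20 mW of light, direct EPSPs persist in TTX alone and indirect ones vanish. I will apply 1 mM topically, since bath concentrations might spare deep neurons, and verify that current injection evokes no spikes. Comparing pre-drug latencies of surviving and lost responses in roughly 15 cells should give me a cutoff near 5 ms. If the groups separate well, I can classify cells during behavior by latency alone, under the same light.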